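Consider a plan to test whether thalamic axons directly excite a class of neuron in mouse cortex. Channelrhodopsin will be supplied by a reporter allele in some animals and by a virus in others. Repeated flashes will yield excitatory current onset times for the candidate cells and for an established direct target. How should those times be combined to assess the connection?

Write a sweep's latency as L = a + s + e. Here a is the average activation delay associated with the expression route, s is the remaining conduction and synaptic time, and e is zero-mean trial noise.

Across sweeps, mean(L) = a + s, whereas SD(L) = SD(e). Jitter therefore carries no information about a constant a, and must be analysed separately.

Subtracting the reference mean from the candidate mean gives (a₁ − a₂) + (s₁ − s₂). With the same route and conditions, the first term should cancel. Across routes, it can masquerade as another synapse.

That term is real for striatal dopamine axons, whose inhibitory currents start later with Ai32 than with virus. Lower expression is a likely but unproven cause. For thalamic axons, the offset is something to check.

Record the established target in several mice per route under identical strong flashes, comparing latency and jitter and inspecting sweeps for drift. This reveals whether routes differ, without explaining why. Pool only if confidence intervals exclude differences that would alter your conclusion. Otherwise subtract within each route, and take matching latency with low jitter as support for directness, short of proof.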